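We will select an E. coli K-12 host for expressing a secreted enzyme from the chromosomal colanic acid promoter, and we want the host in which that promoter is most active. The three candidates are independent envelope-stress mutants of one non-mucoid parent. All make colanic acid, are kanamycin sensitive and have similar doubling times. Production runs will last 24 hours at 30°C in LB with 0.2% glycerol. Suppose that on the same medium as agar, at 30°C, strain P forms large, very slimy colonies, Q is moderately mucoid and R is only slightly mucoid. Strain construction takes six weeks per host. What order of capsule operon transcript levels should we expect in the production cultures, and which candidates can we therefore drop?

What you have observed is polysaccharide accumulated around colonies, and what you need is promoter activity in a liquid culture over 24 hours. The two are connected, since envelope stress activates the Rcs system, which drives the capsule operon. The question is whether that connection is tight enough to rank three strains that all have it switched on.

Some of the usual confounders are already handled. The medium and temperature match, and the shared parent removes background differences. Similar doubling times make it unlikely that P merely grows more, and kanamycin sensitivity matters for construction but says nothing about expression.

Two gaps remain. Slime requires sugar nucleotides, a lipid carrier, polymerisation and export, and independent envelope mutations can affect those steps differently. R could transcribe the operon strongly yet assemble little polymer, which would be no handicap to transcription of your enzyme gene. Also, a colony experiences surface contact, crowding and drying that a shaken culture does not. Because Rcs responds to the state of the envelope, one mutant might signal mainly on agar while another signals just as strongly in broth. Neither is established for your strains, but either could reverse the order, and matching the recipe removes neither.

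If forced to bet, I would put P first, but the plates do not support a dependable order of P, Q and R in production. Discarding the best host could cost another six weeks, whereas measuring the transcript in the existing strains should take about a week.

I would therefore drop none of them yet. Grow three independent cultures of each under production conditions, measure the early operon gene wza by RT-qPCR against stable reference genes at exponential, early stationary and late time points, and build in the host with the highest sustained level. I am quite sure that this measurement is worth the delay, and quite unsure which strain will win.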